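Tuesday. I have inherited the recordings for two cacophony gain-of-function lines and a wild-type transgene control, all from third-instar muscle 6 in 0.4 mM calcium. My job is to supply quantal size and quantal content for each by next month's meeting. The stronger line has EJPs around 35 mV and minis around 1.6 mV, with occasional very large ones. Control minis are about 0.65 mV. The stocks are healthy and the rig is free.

When a synapse fails about 80% of the time, roughly 90% of its successes should be single vesicles. I have no such assurance for these minis, which may be multivesicular and could cut my quantal content in half. TTX or zero calcium won't rescue them, since the small events can stay enlarged after the giants vanish.

So I need new recordings without TTX. I'll begin at 0.14 mM calcium and adjust each genotype until it reaches that failure rate, expecting the mutants to need 0.1 mM or less. I'll give around 500 comfortably suprathreshold stimuli, keep responses at the right latency, and call the first nonzero histogram peak q.

For the 0.4 mM mean response V, I'll use m = V/[q(1 − V/D)], with D being reversal minus resting potential, provided resting potential and input resistance agree across salines.

The multivesicular explanation rests on indirect evidence, so I can't just assume the control q. If a mutant's peak stays high as I lower calcium further, its quanta may really be bigger.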